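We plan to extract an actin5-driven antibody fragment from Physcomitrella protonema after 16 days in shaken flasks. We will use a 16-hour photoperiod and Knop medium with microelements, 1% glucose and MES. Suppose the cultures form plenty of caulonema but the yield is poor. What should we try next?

You would be taking comfort from a cell type when what you need is a protein. Different treatments can bring about similar forms while pushing production in opposite directions, so a promising appearance doesn't clear the medium of blame.

Glucose and auxin are such a pair. Both induce caulonema, but auxin can raise actin5-driven product severalfold, whereas 1% glucose can cut it more than tenfold in about two weeks, with no compensating growth. Nobody knows why, and the evidence comes from one line, but you could end up rebuilding a perfectly good construct.

Drop the glucose first. Grow in the light in sugar-free Knop with microelements and 1 g/L MES at pH 5.5, with and without 10 µM of the auxin 1-naphthaleneacetic acid. Sample at least three flasks of each through day 16. Since auxin can reduce biomass, pick the winner by multiplying product per gram by harvested fresh weight.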